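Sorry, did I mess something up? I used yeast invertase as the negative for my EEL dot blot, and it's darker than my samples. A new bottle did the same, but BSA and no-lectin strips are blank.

Your technique is probably fine. Yeast invertase is covered in high-mannose glycans, and EEL can bind high-mannose N-glycans as well as its advertised blood group B target. Two bottles agreeing, with blank BSA and no-lectin strips, points to real binding, so you most likely just need a different negative. The effect varies between proteins and assays, so confirm it with the digest below.

For the next blot, I'd do this:

1. Use BSA or a nonglycosylated protein made in E. coli as the negative, and a blood group B neoglycoprotein as the positive.
2. Treat denatured invertase with Endo H or PNGase F, and spot it beside mock-treated and enzyme-only controls. Losing the signal confirms N-glycan binding. Check the digest on a gel, where the broad smear should collapse to around 60 kDa.
3. Spot twofold dilutions from about 1 microgram, and check loading with a protein stain on a duplicate strip.

If fully digested invertase stays dark, suspect nonspecific sticking, and try less EEL with 0.05% Tween 20 in the washes.

Your samples could also be binding through mannose, so compare them after separate Endo H and alpha-galactosidase digests before calling them galactose positive. If alpha-galactose is what you're after, GSL-I B4 in a calcium-containing buffer is a good alternative, though GSL-I may also bind yeast glycoproteins, so test invertase before reusing it as a negative. Your own sample treated with alpha-galactosidase makes the best matched negative.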